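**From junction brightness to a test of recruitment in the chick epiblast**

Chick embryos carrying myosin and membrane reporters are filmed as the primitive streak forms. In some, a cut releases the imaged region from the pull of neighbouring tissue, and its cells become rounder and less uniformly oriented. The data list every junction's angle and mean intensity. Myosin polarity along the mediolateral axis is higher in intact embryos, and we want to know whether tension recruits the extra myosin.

The cut altered cell orientation, which itself enters any score tied to an axis. To see how, describe a cell with mean intensity m, polarity strength A and enriched junctions at angle φ from the mediolateral axis. Junction directions repeat every 180°, so the simplest model is

I(θ) = m + A·cos2(θ − φ).

Expanding gives

I(θ) = m + a·cos2θ + b·sin2θ,

where a = A·cos2φ and b = A·sin2φ.

The mediolateral score is just a. Turning a cell from 30° to 0° therefore doubles its score with no added myosin. Squaring and summing eliminates the angle:

A = √(a² + b²).

Hence, fit a and b by least squares for every cell and frame, and obtain A before any averaging, because coefficients from differently oriented cells cancel. Compare A and dA/dt across stage-matched embryos to test recruitment, with confidence intervals. Treat |φ| = |½·atan2(b, a)| separately as alignment.

Squaring also turns noise into positive amplitude, so estimate that floor by reshuffling each cell's intensities. The algebra is general, but experimental findings on tension are inconsistent, so check which quantity your cut actually changes.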